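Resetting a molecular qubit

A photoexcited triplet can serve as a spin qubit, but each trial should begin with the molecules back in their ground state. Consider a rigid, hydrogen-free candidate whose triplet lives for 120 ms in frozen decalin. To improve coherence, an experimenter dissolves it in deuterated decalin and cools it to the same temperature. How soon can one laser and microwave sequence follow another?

Waiting five times 120 ms seems sufficient, but the new solvent may extend the electronic lifetime as well as the coherence. A molecule with few decay routes of its own loses an appreciable share of its excitation to its surroundings. Here the whole rate is about 8 s⁻¹, so removing 1 or 2 s⁻¹ by deuterating the glass matters, although the molecule itself is unchanged.

A sensible first allowance is 30 to 40% more time, or up to about 170 ms. The fraction r remains after a wait of τ ln(1/r), so reaching 1% takes roughly 0.8 s.

Because little evidence underlies this allowance, the lifetime must then be measured. With flashes 2 s apart, one follows the echo over delays reaching at least 0.85 s. Polarization loss is fitted first, and, if spin–lattice relaxation is much faster than triplet decay, the remaining absorptive tail yields τ. The wait is recalculated from this value and accepted when doubling it affects neither τ nor the signal per trial. The lifetime is always quoted with its matrix and isotopic composition.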